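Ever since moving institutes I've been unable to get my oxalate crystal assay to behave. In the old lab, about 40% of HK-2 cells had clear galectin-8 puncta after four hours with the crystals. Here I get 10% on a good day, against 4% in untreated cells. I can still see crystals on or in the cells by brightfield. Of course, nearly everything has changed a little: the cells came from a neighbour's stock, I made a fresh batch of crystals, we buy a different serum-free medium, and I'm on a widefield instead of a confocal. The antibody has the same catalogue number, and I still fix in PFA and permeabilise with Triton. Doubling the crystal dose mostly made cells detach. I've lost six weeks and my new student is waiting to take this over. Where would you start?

I'd suspect the new crystals first. Size, aggregation and hydrate form strongly affect calcium oxalate uptake and damage, and brightfield cannot reliably distinguish attached crystals from internalised ones. Large clumps would explain detachment with few puncta.

Start with one plate comparing untreated cells, crystals for four hours and 1 mM LLOMe for an hour. Include both media and, if your old lab can send some, the old crystals. Stain for galectin-8 and LAMP1, and image the same coverslips on your widefield and a borrowed confocal.

If LLOMe works and only the old crystals do, remake yours with the original concentrations, mixing rate and temperature. Aim to match the old batch, typically monohydrate crystals a few micrometres across. Check the form by FTIR, sonicate briefly and dose per square centimetre. If the old medium restores the response, switch back, since calcium, citrate and protein supplements can alter crystal behaviour.

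If puncta appear only on the confocal, haze is hiding them, so use a high-NA oil objective with z-stacks and deconvolution. If LLOMe fails on both microscopes, try another antibody lot alongside galectin-3. If LLOMe works but neither crystal batch does, suspect uptake by these cells, match your old confluence and get your original stock.

Request that vial now and test the neighbour's cells for mycoplasma. The comparison plate would make a good first experiment with your student.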